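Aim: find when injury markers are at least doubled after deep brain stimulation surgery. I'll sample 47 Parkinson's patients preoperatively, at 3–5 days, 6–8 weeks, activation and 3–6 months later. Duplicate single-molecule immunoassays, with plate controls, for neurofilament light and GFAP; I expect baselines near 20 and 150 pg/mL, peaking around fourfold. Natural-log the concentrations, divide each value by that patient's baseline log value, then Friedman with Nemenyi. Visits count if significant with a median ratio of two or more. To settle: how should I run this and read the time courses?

At face value, fourfold peaks should easily clear a ratio of two. Could logging change which visits are significant? It cannot, because Friedman and Nemenyi use within-patient ranks, which survive both logging and division by a positive baseline log.

The threshold does suffer, because a ratio of logs is not a fold change. Neurofilament rising from 20 to 80 gives 4.38/3.00, or 1.46, and GFAP rising from 150 to 600 gives 1.28. Reaching two would require 400 and 22,500 pg/mL, so no visit would count despite real quadrupling.

I'll instead subtract each baseline log and exponentiate, then count visits that differ significantly from baseline with a median fold change of at least two.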